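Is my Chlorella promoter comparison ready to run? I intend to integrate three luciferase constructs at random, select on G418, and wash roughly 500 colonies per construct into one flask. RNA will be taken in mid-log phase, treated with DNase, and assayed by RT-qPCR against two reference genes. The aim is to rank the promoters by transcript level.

Best answer: Each flask will hold an unknown share of contributors. Wherever inactive members greatly outnumber active ones, a bulk reading sinks towards the assay's floor, and ratios drift towards one.

Resistant colonies with a silent reporter would be your inactive members, and could make a strong promoter seem ordinary. Unscreened Chlamydomonas pools can hide mRNA differences, probably for this reason. Support is limited and labs disagree, so in Chlorella it's only a suspicion.

Test it before washing the plates. Assay luciferase in equal numbers of random clones, starting with about 160 per promoter, correcting for parental signal and chlorophyll. If most express for every promoter, pool as planned. If few do, retest each promoter's brightest five and extract those, checking that amplification clearly exceeds parental and no-reverse-transcriptase controls. Label the result a ranking of top expressers, and give the fractions positive separately.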